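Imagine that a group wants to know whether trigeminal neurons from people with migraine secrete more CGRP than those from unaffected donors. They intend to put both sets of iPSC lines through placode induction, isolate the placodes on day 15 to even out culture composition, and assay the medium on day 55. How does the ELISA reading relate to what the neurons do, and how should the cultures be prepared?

Let a well hold N neurons in volume V. If a fraction f make CGRP, and each of those releases an average amount r, the concentration is approximately C = Nfr/V. Release per neuron is therefore CV/N = fr.

Counting TUJ1-positive cells supplies N, so differing neuron numbers can be handled without purification. No such division restores f. In placode cultures from healthy human iPSCs, picking away from the flat cells drives f close to zero, for reasons still unsettled. Little signal then remains, whatever r would have been. Patient lines risk the same loss, which could hide a real difference.

The preparation must therefore protect f. Dissociate each entire culture on day 15, replate on Matrigel at 200,000 cells/cm² and mature it mixed. To check the patient lines, include picked arms matched for dissociation, density, matrix and medium. Estimate f by CGRP and TUJ1 staining after one to two weeks. At day 55, calculate CV/N after 24 hours of soup or vehicle, with equal forskolin. Compare donors using whole cultures unless picking preserves both expression and evoked release.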